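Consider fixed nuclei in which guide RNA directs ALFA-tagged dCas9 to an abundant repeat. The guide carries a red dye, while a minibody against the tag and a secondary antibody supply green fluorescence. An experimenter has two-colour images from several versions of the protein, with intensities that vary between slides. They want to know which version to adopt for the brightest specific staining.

Let B be the amount of bound complex and A the antibody fluorescence per complex. After background subtraction, green intensity is proportional to B × A, and red intensity to B. Dividing cancels B:

A ∝ (green foci − green background) / (red foci − red background).

Now let n be the total tag count. Three adjacent tags behave like one, perhaps because antibodies crowd each other. From three to twelve, however, A is roughly proportional to n. Hence

A(6+6) / A(3+3) ≈ 12/6 = 2.

Choosing three per terminus out of caution thus loses about half the signal. Short linkers do not measurably alter A, so they cannot recover it. The proportionality also cannot be extended to twelve per terminus, where staining weakens and background increases, possibly because dCas9 is impaired. Adopt six per terminus.

To verify this, match protein concentrations and evaluate the ratio in 25 to 50 nuclei per version, sampling nuclear background outside foci. Because cancelling B hides poor binding, compare absolute brightness and background as well. The relationship has limited support and is not established for single-copy targets or live cells.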